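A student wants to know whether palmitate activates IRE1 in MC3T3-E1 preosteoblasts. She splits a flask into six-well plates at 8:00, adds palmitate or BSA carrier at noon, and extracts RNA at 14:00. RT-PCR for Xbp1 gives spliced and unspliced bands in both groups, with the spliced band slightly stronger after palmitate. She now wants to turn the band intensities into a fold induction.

A hasty ratio would probably understate palmitate's effect. Let r be the resting spliced fraction and d the treatment's contribution. She wants (r + d)/r, but passaging contributes its own splicing, p, which peaks around six hours after plating, exactly when she harvested. Even assuming additivity, she measures (r + p + d)/(r + p), which lies closer to one. Subtraction may fail because splicing saturates, and skipping trypsin leaves p intact because it tracks spreading. Since p fades by 24 hours, she should repeat the experiment, seeding at least a day before treatment.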